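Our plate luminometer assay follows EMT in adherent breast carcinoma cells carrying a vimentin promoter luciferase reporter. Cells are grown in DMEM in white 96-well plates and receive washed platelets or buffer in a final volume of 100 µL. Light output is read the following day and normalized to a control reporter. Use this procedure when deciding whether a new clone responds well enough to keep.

1. Do not discard a dim clone after testing it in plain DMEM. The medium's 1.8 mM calcium can weaken induction, probably by triggering platelets on their way to the monolayer.
2. Lay out columns for 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. Fine spacing is essential, because the likely optimum roughly equals the calcium concentration and induction can collapse above 3 mM.
3. Give each column buffer, platelet and 20 ng/mL TGF-β wells, to expose direct effects on the cells or reporter.
4. Deliver EGTA at the last moment before platelets (about 2 × 10⁷/mL final), since later chelation cannot undo activation. Multiply target concentration by well volume and divide by stock concentration. For example, 2 mM requires 10 µL of 20 mM stock within the 100 µL total.
5. Pick the strongest platelet signal with unchanged controls, and check attachment in a clear plate, because chelation can detach cells.
6. Verify the improvement over the zero column by qPCR at 18–20 hours, because the evidence is preliminary.
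7. Recalibrate for every new medium, as calcium content varies.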